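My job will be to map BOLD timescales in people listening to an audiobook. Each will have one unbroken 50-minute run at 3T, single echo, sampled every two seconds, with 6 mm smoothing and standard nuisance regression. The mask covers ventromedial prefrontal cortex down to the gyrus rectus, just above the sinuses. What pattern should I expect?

Most people would worry about run length, but fifty minutes is ample for seeing decay over tens of seconds.

What bothers me more is that reliability changes from one end of my map to the other. If unreliability leaks into a score, the worst-measured places acquire a character of their own. Ecologists meet this when disagreement among land cover maps lowers habitat scores, making species in poorly classified places seem to avoid almost everything.

My poorly classified place is the gyrus rectus. I'd have guessed that noise would shorten its autocorrelation, but in smoothed scans weak signal can go with longer decay, probably owing to slow breathing and movement artifacts. So I may see a slow ventral band and mistake it for narrative memory.

Published results conflict, so I'll test this myself. I'll keep each voxel's mean before denoising, divide by its temporal standard deviation, and plot decay time against that signal-to-noise ratio. After regressing it out, I'll treat an independent dataset the same way and see whether the band remains in both.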